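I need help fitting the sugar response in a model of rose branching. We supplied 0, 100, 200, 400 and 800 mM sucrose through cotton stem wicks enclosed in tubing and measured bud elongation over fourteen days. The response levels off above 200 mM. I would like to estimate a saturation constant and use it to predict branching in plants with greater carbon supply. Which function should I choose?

Your plateau begins just where cotton wicks become unreliable. Solutions of 300 mM and higher can deposit crystals on the fibers even when enclosed, so the top two doses are unknown. A saturation constant fitted now might describe your feeder.

Hold off on fitting, and repeat 400 and 800 mM by another route, because the low doses alone cannot support predictions about abundant sugar. Reduce the leaf at the measured node to the two leaflets nearest the stem. Cut its rachis, the central stalk, and stand the fresh end immediately in 1.5 mL of solution. Maintain the level, then recut by 0.5 cm and reimmerse after the first week.

Run the lower concentrations this way too if you need one curve, checking their uptake as well. Do not splice in the old wick points, since the wounds differ. Include rachis-fed mannitol at corresponding osmolarities.

Estimate solution uptake as the feeding tube's mass loss minus that of an evaporation blank. Continue through week two, for which evidence of delivery is thin. Consider a saturating function only if growth still plateaus while sugar intake rises.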